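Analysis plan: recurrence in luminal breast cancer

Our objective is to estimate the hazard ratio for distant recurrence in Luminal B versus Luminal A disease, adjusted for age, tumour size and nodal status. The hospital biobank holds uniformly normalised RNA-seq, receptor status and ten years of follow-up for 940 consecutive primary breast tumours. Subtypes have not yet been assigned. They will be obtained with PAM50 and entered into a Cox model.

Subtype labels will be stabilised before modelling. Many tumours sit almost midway between centroids, so even large ER-matched random references change roughly 5% of calls between draws, altering the groups being compared.

A conventional median reference will supply provisional labels for all 940 tumours. For each gene, we will calculate mean log2 expression within each provisional subtype, then average those means with equal weights, excluding Normal-like if scarce. We will subtract this value from the original log2 data and reclassify. Ten random starts will establish agreement and identify patients whose labels still switch.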